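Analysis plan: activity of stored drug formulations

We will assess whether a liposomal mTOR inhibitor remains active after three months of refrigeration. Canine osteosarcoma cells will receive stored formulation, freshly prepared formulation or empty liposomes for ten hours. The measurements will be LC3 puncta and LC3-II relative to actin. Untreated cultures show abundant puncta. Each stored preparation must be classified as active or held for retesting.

We will fix the expected direction only after three independent runs with fresh formulation. Abundant puncta may indicate high basal flux, where active drug can lower LC3 by accelerating autophagosome clearance, so requiring an increase could misclassify intact preparations. Whether these cells behave that way is unknown. Every treatment will also be run with chloroquine. If fresh drug lowers LC3, stored drug will count as active when both measurements fall within the reference range, chloroquine prevents the decrease, and phospho-S6 is lost without chloroquine. Runs lacking accumulation with chloroquine alone will be invalid.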